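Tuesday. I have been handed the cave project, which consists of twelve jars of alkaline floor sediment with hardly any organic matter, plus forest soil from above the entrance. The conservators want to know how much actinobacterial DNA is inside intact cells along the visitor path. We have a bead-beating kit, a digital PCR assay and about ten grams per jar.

A copy count reflects only the DNA that survives extraction, and grains present during lysis can take away more than their attached cells bring. Staying at 200 mg won't necessarily protect me. Adsorption or shielding might explain it, though neither is proven.

So I'll get the cells off first. I'll wash the sediment gently in 0.12 M sodium phosphate, pH 8, with polyvinylpolypyrrolidone, drop the grains at 500×g, and collect cells from the liquid at 10,000×g.

Should the grains go back in? For the forest soil they probably should, as for compost or sludge. For the cave floor, that could leave me under 1% recovery. Findings elsewhere are inconsistent, so I need a pilot for each material.

I'll spike replicates with distinguishable gram-positive and gram-negative cells, about 10^7 each, then extract pellet, grains and their mixture in matching buffers. If the mixture returns fewer spike copies than the pellet, the grains stay out. Native actinobacteria probably cling harder than fresh spikes, so I'll also compare native 16S yields and community profiles.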